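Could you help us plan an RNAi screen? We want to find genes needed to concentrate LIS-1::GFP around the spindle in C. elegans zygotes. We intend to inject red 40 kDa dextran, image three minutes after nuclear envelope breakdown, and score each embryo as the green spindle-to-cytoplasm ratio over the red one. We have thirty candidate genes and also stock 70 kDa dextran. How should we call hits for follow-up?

Your score has dextran in its denominator, and dextran concentrates around the spindle after breakdown. Untreated embryos could therefore score near one, making LIS-1 seem to have no enrichment to lose. Expect the same from your larger dextran.

Before screening, switch to red polyethylene glycol (PEG). The evidence that it stays unenriched is narrow, so confirm that its ratio has flattened near one by your imaging time, including after RNAi. Then use PEG's ratio as your denominator. Follow up knockdowns that reproducibly pull the score from the control value toward one.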